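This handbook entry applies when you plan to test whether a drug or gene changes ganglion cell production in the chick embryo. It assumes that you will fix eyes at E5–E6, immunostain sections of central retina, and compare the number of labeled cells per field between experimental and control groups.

Most people reach first for neurofilament-M or RA4. Here both label precursors of every neuronal class, and neither shape nor position separates them, so proceed as follows.

1. Match Hamburger–Hamilton stage and distance from the optic nerve head, because labeling moves outward and changes within a day.
2. Try Islet1 (1:50) or Hu C/D (1:100) as the counting marker. Co-stain for Prox1 (1:5,000) and reject positive cells, to remove horizontal cells.
3. Check in each group that the counting marker does not overlap with AP2α. This reveals many amacrine cells, and is needed because the count's accuracy is unproven.
4. At E6, or after a treatment that hastens development, also reject choline acetyltransferase-positive cells or cross-check with Brn3a. The first cholinergic amacrine cells express Islet1 and escape steps 2 and 3. Do this with Hu C/D too, since they may express it.
5. Record the remaining cells as estimated ganglion cells, and enter any neurofilament-M or RA4 counts separately as mixed precursors and young neurons.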